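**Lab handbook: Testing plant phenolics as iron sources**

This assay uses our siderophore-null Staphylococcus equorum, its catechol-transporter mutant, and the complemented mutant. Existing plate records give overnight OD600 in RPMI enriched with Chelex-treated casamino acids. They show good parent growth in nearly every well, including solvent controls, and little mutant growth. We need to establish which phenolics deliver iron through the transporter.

Validate the medium first. Casamino acids can supply catechol-like iron carriers that feed the parent even in solvent controls. Chelex removes metals and cannot be assumed to remove these ligands.

1. Grow washed parent and mutant without phenolics, with and without casamino acids, each with and without about 20 µM FeCl₃. Check locally because prevalence across suppliers is unknown.
2. Suspect a carrier if the supplement favors the parent and iron erases the difference. Confirm with the complemented strain, since other defects also impair growth.
3. Switch to plain RPMI to avoid the source. If iron-replete yield is poor, add the minimum of filter-sterilized purified amino acids, covering auxotrophies, and revalidate.
4. If casamino acids must stay, reserve one lot and titrate heat-inactivated horse serum, which withholds iron, until the parent needs a known catechol to grow.
5. Screen once both strains grow poorly unaided, both grow with excess iron, and the known catechol rescues only the parent. This shows that the assay discriminates.
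6. Subtract each strain's blank-corrected control OD from its blank-corrected phenolic OD. Gains that shrink in the mutant and return with complementation indicate transporter use.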